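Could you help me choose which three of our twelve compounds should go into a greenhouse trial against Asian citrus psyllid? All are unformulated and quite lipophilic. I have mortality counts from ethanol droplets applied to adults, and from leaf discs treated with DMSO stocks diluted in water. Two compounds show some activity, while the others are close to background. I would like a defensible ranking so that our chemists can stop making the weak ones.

Retest with 0.01% Tween-80 in every treatment and control before dropping anything. Your ranking may reflect delivery, because a lipophilic compound can be completely in solution yet do almost nothing by contact without surfactant. Potency can be understated tenfold or more, and you cannot assume the error is equal across compounds.

1. Make 100 µL of Tween-80 up to 10 mL with absolute ethanol. Dilute one part of this with 99 parts ethanol for your vehicle.
2. Dissolve each compound in it at 1.5 mg/mL. Dilute with that same vehicle to deliver 300, 100, 33, 11 and 3.7 ng per 200 nL, adjusting the range after a pilot.
3. Place 200 nL on each chilled adult's abdomen, using about ten insects per dose in each of three cohorts. Controls receive the surfactant vehicle.
4. Include matched doses without surfactant, with separate controls. Evidence for the effect is narrow, and this shows whether it applies to your chemistry.
5. Count deaths at 24 hours, requiring less than 10% in controls. Calculate corrected mortality as (T − C)/(1 − C), where T and C are the treated and control proportions dead. Fit dose–response curves for LD50s and confidence intervals.
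6. For leaves, dilute the DMSO stocks into water containing 0.01% Tween-80, holding DMSO at about 0.1% everywhere. Dry the deposits and confine the insects on them. Record intoxication and death separately at 24, 48 and 72 hours, since residues can take two days to kill.
7. For compounds that fail both with and without surfactant, consider other adjuvants or solvents, higher doses, synergists or injection.

Choose your three from the new LD50s and leaf results, reporting the vehicle with each estimate. Any compound that works only with Tween-80 remains a candidate, and will need suitable formulation in the greenhouse too.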